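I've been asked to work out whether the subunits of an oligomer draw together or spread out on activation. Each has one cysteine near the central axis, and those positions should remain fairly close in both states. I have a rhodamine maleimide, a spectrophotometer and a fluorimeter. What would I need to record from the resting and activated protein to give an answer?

My first impulse is to watch the blue-shifted absorbance of stacked dyes and call any growth a contraction. But stacking takes face-to-face alignment as well as contact. In a detergent-solubilized KcsA variant heavily labeled with tetramethylrhodamine at its inner gate, that band grows while acid moves the sites apart. The reversal isn't established for my protein, but my dyes could touch in either state, so I must allow for stacking going either way.

That leaves the band as a marker that something changed. For direction I need homo-FRET, the transfer between identical dyes that lowers anisotropy as they approach.

So I need two preparations, one near 0.5 dyes per subunit and one near 0.05, where labeled oligomers mostly have a lone dye. I'll measure both anisotropies in each state. If the heavy sample's deficit relative to the sparse one narrows, the sites are separating, and if it widens, they are approaching. I also need unchanged lifetimes, since faster decay would itself lift anisotropy. I'll split the protein before labeling and book the lifetime instrument.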